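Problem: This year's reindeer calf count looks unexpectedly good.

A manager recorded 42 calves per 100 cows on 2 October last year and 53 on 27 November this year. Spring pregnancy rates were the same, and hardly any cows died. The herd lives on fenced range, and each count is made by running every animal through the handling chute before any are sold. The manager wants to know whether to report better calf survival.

Diagnosis: The improvement can be taken at face value.

Counts made eight weeks apart can mislead when observers classify only the groups they happen to find. Cows with calves may join conspicuous groups later than other cows, so the observed ratio can climb through autumn even while calves die. Such surveys need a date effect estimated before years are compared.

Here, every animal passes through the chute. No mothers are left out, so the count gives the herd's actual composition on that day. A date adjustment borrowed from field surveys would only introduce error.

Action: Compare the counts as usual. Divide each year's calves per cow by the spring proportion of cows pregnant to estimate survival to the counting day. With equal pregnancy rates and negligible cow mortality, this year's survival is 53/42, or about 1.26 times last year's.

Report the improvement with both dates. This year's calves had eight more weeks in which to die, so the comparison, if anything, understates the gain.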